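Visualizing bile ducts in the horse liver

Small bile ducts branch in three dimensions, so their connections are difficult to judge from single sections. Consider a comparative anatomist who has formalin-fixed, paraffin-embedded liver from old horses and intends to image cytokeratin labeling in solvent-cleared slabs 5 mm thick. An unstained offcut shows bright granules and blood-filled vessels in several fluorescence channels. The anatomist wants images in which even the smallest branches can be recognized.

Quench the pigment with copper sulfate before introducing any antibody. Peroxide alone often leaves lipofuscin and blood conspicuous, while the histologist's habit of applying copper after staining sacrifices specific signal in cleared slabs. Copper probably affects the bound fluorophores, though this is unproven, and rinsing cannot be relied upon to revive them. Early quenching, by comparison, persists throughout the weeks that follow.

Use gentle agitation at room temperature except where noted, and handle solvents in a fume hood.

Begin by dewaxing and rehydrating the slabs. Take them through graded tetrahydrofuran (THF), extract lipids overnight in 2:1 dichloromethane:THF, and rehydrate again. Alcohols may leave tissue this large opaque. Bleach for 20 hours in 28% hydrogen peroxide with 4% THF, in the dark at 4°C, then give two hour-long PBS washes.

Next, immerse the slabs for three hours, again in darkness, in 10 mM copper sulfate buffered at pH 5 with 50 mM ammonium acetate. Give two more hour-long PBS washes and a third overnight.

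If pilot staining is weak, retrieve antigens for three hours in 10–30% formic acid and wash. Hot citrate or Tris-EDTA risks destroying the specimen. Permeabilize, block, and immunolabel at 37°C, allowing as long as four weeks. Divided antibody doses help prevent a bright shell around a dark interior: four 1:800 additions, half a week apart, yield 1:200. Finally, wash, dehydrate in THF, delipidate in dichloromethane, and clear in dibenzyl ether.

This procedure comes from human tissue, the evidence on timing is qualitative, and success differs among laboratories. Validate it on neighboring pieces of horse liver prepared with and without copper, including controls lacking primary antibody. Hold microscope settings constant and record both background and signal above background, superficially and centrally. A successful treatment darkens the pigment and preserves duct brightness.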